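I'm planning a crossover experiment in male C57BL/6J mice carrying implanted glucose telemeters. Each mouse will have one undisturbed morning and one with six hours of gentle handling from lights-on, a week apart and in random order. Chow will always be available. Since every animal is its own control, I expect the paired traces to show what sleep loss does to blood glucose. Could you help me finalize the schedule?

Leave room for a third session. Pairing removes differences between mice, but the same mouse may be in a different nutritional state on each morning. Handling through those hours can leave it about 5% lighter than normal with scarcely any extra eating. This varies by lab, and intake can more than double, so rehearse before fixing the calendar.

Log six-hour food consumption, minus spillage, and finishing weight on days −4, −1 and 0, with undisturbed mice in parallel. Should both stay in line with baseline and controls, keep two sessions.

Should eating go up, run both sessions with water only, or restrict the handling session to resting intake, and look at weight again.

Should weight go down, keep a fed resting session and add a fasted one, timing food removal to reproduce the loss. Record sleep, because hungry mice may stay awake. This is a sensible first attempt with no guarantee of isolating sleep. A glucose shift shared with fasting may be metabolic, while one unique to handling could reflect lost sleep or stress.

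Randomize the order of all sessions, and stop the comparison at hour six, before rebound feeding.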